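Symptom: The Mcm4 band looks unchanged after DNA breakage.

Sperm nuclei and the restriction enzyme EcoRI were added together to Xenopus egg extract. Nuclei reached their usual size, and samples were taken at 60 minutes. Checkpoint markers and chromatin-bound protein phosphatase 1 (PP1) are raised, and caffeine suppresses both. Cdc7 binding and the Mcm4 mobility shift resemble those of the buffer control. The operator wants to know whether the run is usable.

Explanation: This is the expected outcome. The checkpoint recruits PP1, but Cdc7 is normally in excess and keeps Mcm4 phosphorylated.

Order of addition matters when the damaging agent is etoposide. Given with the sperm, it locks topoisomerase II onto decondensing chromatin, stunts nuclei and lowers Cdc7 binding without help from the checkpoint, which is why it is held back for about 30 minutes. This run used EcoRI, which cuts DNA without trapping topoisomerase, and the nuclei grew normally. There is no reason to repeat it with delayed addition.

Action: Accept the run and quantify it as usual. Box the Mcm4 band, halve the box horizontally, and calculate 100 × upper-half signal / whole-box signal. Compare enzyme with buffer, with and without caffeine. Report checkpoint-dependent PP1 recruitment with no visible net loss of Mcm4 hyperphosphorylation.

Limits: Laboratories do not all see the same response, and the checkpoint alone might reduce the shift where Cdc7 is scarce. Check a second extract before generalising.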